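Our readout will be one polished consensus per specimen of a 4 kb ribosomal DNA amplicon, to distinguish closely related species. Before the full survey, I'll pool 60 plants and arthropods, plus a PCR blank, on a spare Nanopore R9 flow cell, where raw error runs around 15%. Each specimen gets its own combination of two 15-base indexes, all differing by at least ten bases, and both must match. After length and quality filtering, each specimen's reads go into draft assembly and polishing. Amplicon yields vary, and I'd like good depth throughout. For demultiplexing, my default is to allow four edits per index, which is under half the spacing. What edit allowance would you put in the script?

I'll start with what a generous allowance buys. At 15% error, a 15-base index averages 2.25 errors. Treating errors as independent, both indexes pass in about 36% of reads with two edits allowed, 68% with three and 88% with four. Four edits therefore gives roughly 2.4 times the depth of two.

Is four safe because it is under half of ten? That requires the spacing to be an edit distance. Indexes differing at ten positions can be much closer once insertions and deletions are allowed, and R9 makes plenty of both. The allowance also widens what counts as an index at all. The script has to search ragged read ends, where adapter, primer and partial index sequence offer many possible alignments, and chance matches rise steeply with each extra edit.

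Requiring both indexes helps greatly if neither is reused. However, I only know that each combination is unique. Wherever specimens share an index, one wrong call can produce another valid pair.

Uneven yields make that matter. If a strong specimen has a hundred times the reads of a weak one, leaking just 0.1% into the weak bin makes that bin about 9% foreign. These would be good, full-length ribosomal reads, so filtering would keep them. Polishing should outvote a few, but a foreign read could seed the draft, and reads from a close relative would align well and blur the diagnostic sites. The weak specimens I want to rescue are the most exposed. A clean blank would only partly reassure me, since it samples one index combination.

Can I afford to be strict? I expect consensus accuracy to level off somewhere from several dozen to a few hundred reads, as systematic errors take over. The spare cell's output is unknown, but even 100,000 filtered reads would leave about 600 per specimen at two edits, and 60 for one that is tenfold underrepresented. Extra depth would mostly go where it adds little, and I can help weak specimens more safely at pooling.

I'll put two edits per index in the script, with both required to match, and pool the amplicons in roughly equal molar amounts.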